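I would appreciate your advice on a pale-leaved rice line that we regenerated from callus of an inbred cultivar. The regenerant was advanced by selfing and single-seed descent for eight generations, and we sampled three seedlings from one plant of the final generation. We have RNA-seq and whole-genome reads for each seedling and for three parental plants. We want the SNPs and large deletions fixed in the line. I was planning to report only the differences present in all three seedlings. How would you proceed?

Go ahead with that rule. I would advise against it for plantlets multiplied vegetatively from culture, because they can be chimeric or inherit different cell lineages, and one plantlet lacking a common deletion would remove it from the results. Your line has passed through eight generations of single seeds. Each seed's embryo began as one cell, which ended any chimerism from the callus, and repeated selfing has fixed or lost nearly all the original mutations. A fixed change should appear in every seedling.

First, call SNPs from the genomic reads at sites adequately covered in all six plants. Keep those for which the three seedlings share a homozygous genotype absent from the parent.

Second, find intervals where DNA depth falls to about zero in all three seedlings but is normal in the parental plants. Use split reads to refine the boundaries, and use the RNA data to see which transcripts are affected.

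Finally, confirm the deletions you care about by PCR across their junctions. Linking any of them to pale leaves will require a cross or a complementation test.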